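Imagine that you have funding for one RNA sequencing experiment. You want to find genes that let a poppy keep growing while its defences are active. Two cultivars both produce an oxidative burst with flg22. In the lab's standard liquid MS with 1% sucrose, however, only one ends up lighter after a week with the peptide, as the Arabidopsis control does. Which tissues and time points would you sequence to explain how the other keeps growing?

Before choosing any samples, find out whether it keeps growing once you stop feeding it sugar. In poppy, 1% sucrose can mask flg22 growth inhibition and exaggerate differences between cultivars. Arabidopsis gives you no warning, because it is inhibited anyway. You could spend the whole budget explaining a contrast that exists only in this medium.

So put both cultivars into liquid MS with 0% or 1% sucrose, each with water or 5 µM flg22. Match MS strength and medium replacement. Weigh at least eight seedlings per group after five to seven days, and do it all again independently. Within each cultivar, medium, and run, percent inhibition is 100 × (1 − mean treated weight / mean mock weight). Expect a responsive poppy to be roughly a quarter lighter without sugar.

We include both media because the evidence is narrow, and the idea that sugar pays for defence remains untested. If the contrast survives without sucrose, sequence under those conditions. If it vanishes, report it as medium-dependent and rethink the question.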